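Why might a strong effect produce a small difference? Consider mice whose muscle stem cells lose both copies of a gene needed for cilia. Littermates missing one copy seem convenient controls, but their muscle regeneration can already be reduced. Against them, the full deletion looks deceptively mild.

Or consider PIR3.5, the supposedly inactive partner of a kinase inhibitor. In certain leukaemia cells it kills more than the inhibitor does, and nobody knows why. Counting that as background wipes out the inhibitor's apparent effect. The biology differs, but each control has travelled in the same direction as the treatment.

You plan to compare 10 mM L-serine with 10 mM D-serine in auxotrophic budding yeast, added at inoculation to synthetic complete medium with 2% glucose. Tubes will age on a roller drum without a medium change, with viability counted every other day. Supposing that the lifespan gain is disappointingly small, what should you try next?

Before adding replicates, notice that the gain is measured from a close relative of the treatment. Whatever the two both achieve disappears from the difference.

- **Treatment:** L-serine matches the full deletion or the inhibitor.
- **Presumed blank:** D-serine matches the single-copy mice or PIR3.5.
- **Missing reference:** untreated yeast match mice with both copies, or cells given solvent.
- **Error:** the total benefit is underestimated.

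D-serine prolongs yeast survival at 10–30 mM, although not at 5 mM. It cannot stand in for L-serine as a nutrient and does not change pH at 10 mM, so excluding those routes does not make it inert. Its unexplained benefit plateaus from 10 mM, while the larger L-serine benefit keeps growing.

These thresholds rest on one strain, so next run both isomers at 5, 10, 20 and 30 mM with untreated tubes. Report each isomer's gain over untreated, and their difference, at every dose. Begin any pathway tests where only L-serine works, then repeat them higher.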